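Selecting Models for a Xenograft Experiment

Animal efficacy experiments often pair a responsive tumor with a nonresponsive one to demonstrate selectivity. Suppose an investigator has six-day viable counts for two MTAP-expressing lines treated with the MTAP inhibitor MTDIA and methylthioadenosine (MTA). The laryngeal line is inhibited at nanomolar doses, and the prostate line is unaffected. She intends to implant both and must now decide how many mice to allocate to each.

Before allocating animals, she must establish that the prostate line really is nonresponsive. Cells unaffected at six days may show nanomolar sensitivity at twelve, possibly because an early rise in MTAP protects them temporarily. The laryngeal result cannot exclude this, and her intended negative model might respond during weeks of dosing.

The qualifying assay lasts at least 12 days. A wide inhibitor series, beginning near 1 nM, is combined with 0, 10 and 20 µM MTA, since endogenous MTA leaks away. Medium and additives are changed every 48 hours. Viable cells are counted on days 4, 8 and 12, and cultures are expanded to keep controls growing. After correction for discarded cells, the absolute IC50 is the dose that halves the count relative to the matching MTA-only control. It is reported with its day and MTA concentration.

Evidence for this schedule is limited to a few prostate lines, so falling values call for extension and inconsistent ones for repetition. Only a line that remains flat throughout should become the negative comparator.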